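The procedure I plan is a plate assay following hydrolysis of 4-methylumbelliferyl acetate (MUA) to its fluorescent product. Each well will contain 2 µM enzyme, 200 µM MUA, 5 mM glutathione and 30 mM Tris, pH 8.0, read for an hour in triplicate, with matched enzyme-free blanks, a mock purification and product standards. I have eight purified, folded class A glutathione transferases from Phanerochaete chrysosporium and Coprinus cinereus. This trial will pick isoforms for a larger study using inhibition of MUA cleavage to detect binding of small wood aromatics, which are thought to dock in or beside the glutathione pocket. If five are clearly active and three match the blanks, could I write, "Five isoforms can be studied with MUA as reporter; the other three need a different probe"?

The five positives would be well supported. Glutathione can cleave MUA by itself at pH 8, but your matched blanks measure that, the mock purification addresses host esterases, and the standards calibrate the signal. A single acetylation of the enzyme would release only about 2 µM product, so sustained accumulation well beyond that would show turnover.

The three negatives need more thought. They are folded, and an hour with 2 µM enzyme is a generous test, since an isoform too slow to register would make a poor reporter under those conditions. But all eight will have been tested at just one glutathione concentration, 5 mM, which probably keeps the glutathione pocket largely occupied.

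That is helpful if cleavage uses glutathione as the nucleophile. However, an ester can also be hydrolysed by water or through a protein residue, with no need for glutathione. MUA is itself a small aromatic, and you expect small aromatics to bind in or beside that very pocket. In some isoforms, glutathione could therefore block MUA binding. A capable esterase would then match its blank, and none of your controls would reveal why. Activity in the other five would not exclude this, because the overlap between sites may differ among isoforms.

This possibility matters for your selection, since an isoform whose MUA cleavage is blocked by glutathione could be an especially good reporter of binding at that pocket. I would therefore not write that the three need a different probe on this evidence.

Run all eight with and without 5 mM glutathione, each condition with its own blanks and mock, removing any glutathione carried over from purification. Keep each isoform that turns over MUA in either condition, and recommend another probe only for those inactive in both.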